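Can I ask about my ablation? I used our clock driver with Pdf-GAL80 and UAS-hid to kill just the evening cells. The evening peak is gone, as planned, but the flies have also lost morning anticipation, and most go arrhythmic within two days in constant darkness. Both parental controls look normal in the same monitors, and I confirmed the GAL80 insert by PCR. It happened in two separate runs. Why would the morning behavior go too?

Most likely you are killing the PDF morning cells too. Losing both morning anticipation and rhythms in constant darkness is what you'd expect without the small LNvs. PCR shows that GAL80 is present, but not that there is enough of it early enough. If your driver comes on before the Pdf promoter, or simply outcompetes it, even a brief escape of hid is irreversible.

The other good possibility is that the PDF cells survive but their targets don't. Pdf-GAL80 protects only PDF neurons, so a broad clock driver also kills dorsal neurons, including the DN1ps that relay the morning signal. Losing that much of the network can also weaken free-running rhythms.

One stain should separate these. Dissect about ten brains each from ablated flies and parental controls around ZT23, when PER is high, and label for PDF and PER. Expect four small and about four large PDF cells per hemisphere. Score the small cells and their dorsal projections specifically, because surviving large cells can make a brain look normal. Count the LNds and DN1s in the same brains.

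If the small LNvs are missing, use two copies of Pdf-GAL80. If the escape is developmental, add tub-GAL80ts, raise at 18C and shift adults to 29 or 30C for about a week before recording. Adult killing can be incomplete, so stain again, and give controls the same shift because heat changes the activity profile. Crossing your driver and Pdf-GAL80 to UAS-GFP will reveal ongoing escape, but clean adult expression won't exclude an earlier leak.

If the PDF cells are intact and the DN1s are gone, you need a narrower driver. The split-GAL4 MB122B targets three LNds and the fifth small LNv without needing GAL80, and I'd order it now as the fallback either way. If hid kills poorly with it, silence with Kir2.1 instead. Until you have the cell counts, don't attribute the morning phenotype to the evening cells.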